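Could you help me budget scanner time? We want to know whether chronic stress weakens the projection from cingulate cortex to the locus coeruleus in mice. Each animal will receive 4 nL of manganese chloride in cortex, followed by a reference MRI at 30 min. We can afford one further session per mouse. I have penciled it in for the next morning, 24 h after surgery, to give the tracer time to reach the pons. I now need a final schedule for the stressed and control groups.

These images arise from a brief pulse of manganese that travels roughly 5 mm/h, reaching the pons within about two hours. By 24 h the cortical source is nearly empty, so the locus coeruleus can be fading while the nearer pallidum and nigra still gain, possibly through relays. Your morning scan could therefore understate the projection and hide a group difference.

Book 6 h instead, and compare groups on 100 × (S(6 h)/S(30 min) − 1), where S is normalized regional intensity. Timing evidence is limited and stress might alter transport, so first scan a few mice from each group at both delays.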